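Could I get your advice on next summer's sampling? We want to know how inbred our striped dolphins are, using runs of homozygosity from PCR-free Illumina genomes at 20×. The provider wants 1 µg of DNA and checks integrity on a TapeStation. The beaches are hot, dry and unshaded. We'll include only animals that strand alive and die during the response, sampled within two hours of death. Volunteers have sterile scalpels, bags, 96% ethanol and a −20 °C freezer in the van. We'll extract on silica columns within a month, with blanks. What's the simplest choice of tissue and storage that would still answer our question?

The first thing to consider on a beach like yours is what happens to the DNA before anyone collects it. Dark skin on a carcass can become very hot in the sun, and after a day or two I would hesitate to rely on it. Your animals, though, have circulation until shortly before sampling, and two hours leaves little time for decay. Short-read libraries also use fragments of only a few hundred bases, so modest breakage should neither trouble the sequencing nor usually fail the provider's integrity check.

Next comes what travels with the sample onto the column. Blubber yields little DNA and its oil interferes with extraction, whereas dolphin epidermis is thick and rich in nucleated cells, especially near its base. A column load of about 20 mg, finely minced and fully digested, should normally exceed your microgram, and a small strip provides several loads. Cutting down to muscle would give volunteers more work for little return.

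Foreign DNA could matter, because a second dolphin's alleles would create false heterozygous sites and interrupt the runs you want to measure. Sterile blades and separate bags already deal with that, while surface microbes on such fresh skin should cost only a few reads out of your 20× coverage.

That leaves storage. Ethanol is valuable when tissue has to travel warm, but you have a freezer at the scene, and a month at −20 °C is undemanding for fresh skin. Adding ethanol would mean handling a liquid that leaks from bags and erases labels, without making the homozygosity estimates any better.

I would have volunteers cut a strip of intact, full-thickness skin about two centimetres by one, leaving the blubber behind, seal it in a labelled bag and put it straight into the van freezer. Keep it frozen until you extract as planned. I think it very likely that this will give you all the DNA quality and quantity your inbreeding question requires.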